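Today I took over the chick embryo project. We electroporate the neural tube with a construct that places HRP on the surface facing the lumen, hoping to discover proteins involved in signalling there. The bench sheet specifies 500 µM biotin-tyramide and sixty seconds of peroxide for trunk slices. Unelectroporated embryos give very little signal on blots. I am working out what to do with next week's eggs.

Those eggs should go to a dilution series. Our recipe might chiefly biotinylate the basement membrane, micrometres from the lumen, and enzyme-free embryos would still look clean. Evidence from flies may not transfer, so I'll check sections stained for HRP and biotin from lumen to outer matrix.

Alongside 500 µM, I'll try 50, 40, 20 and 10 µM at sixty seconds, shortening the pulse if necessary. I'll accept only consistent staining that peaks where HRP sits. Switching to whole embryos or targeting another compartment means finding the dose afresh.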